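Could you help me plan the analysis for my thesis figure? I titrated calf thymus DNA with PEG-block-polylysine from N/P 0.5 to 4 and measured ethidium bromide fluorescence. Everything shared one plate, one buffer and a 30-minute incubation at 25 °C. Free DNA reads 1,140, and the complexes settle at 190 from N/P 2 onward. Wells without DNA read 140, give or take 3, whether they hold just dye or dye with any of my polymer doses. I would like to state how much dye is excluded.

You can use the ordinary dye-only subtraction. It becomes misleading when a polymer dims ethidium directly, as PNIPAm-graft-PEG-block-polylysine can, because the real background then drops below the dye reading and exclusion looks better than it is. Your wells without DNA stay at 140 across all the doses, so that is not happening under your conditions.

1. Take 140 off every reading and divide by the net free DNA signal, which is 1,140 − 140 = 1,000.
2. Plot the results as percentages against N/P, showing the spread of any replicates. Your plateau comes to 100 × (190 − 140)/1,000 = 5%.
3. State in the caption that relative dye accessibility is about 5% from N/P 2 upward, corresponding to about 95% exclusion.

There is no reason to repeat this plate. As with any such titration, a retardation gel will support the binding claim. Avoid writing that 95% of the DNA is condensed, since the assay reports where dye can reach. If your chapter discusses how compact the particles are, add light scattering.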